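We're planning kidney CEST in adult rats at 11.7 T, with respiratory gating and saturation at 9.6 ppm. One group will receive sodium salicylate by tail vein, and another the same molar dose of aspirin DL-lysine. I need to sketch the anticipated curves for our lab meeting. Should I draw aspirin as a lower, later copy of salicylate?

That sketch makes activation the only difference between a precursor and its product. They also travel through the body as different molecules, and when activation takes just minutes, an advantage in transport can outweigh the wait.

Aspirin needs deacetylation to show at 9.6 ppm, but blood and liver esterases act quickly, so you may be underrating your better agent.

In mouse kidneys, aspirin DL-lysine rises faster and reaches about 15%, versus 5% for salicylate, with both peaking at 30–40 minutes. Injected salicylate therefore sets no ceiling. Better delivery is the likely but unproven reason, the evidence is slim, and for rats this is only a suspicion.

Draw aspirin as possibly higher, and settle it with a pilot. Confirm a tolerated dose, dissolve the aspirin freshly, take baselines, and image both equimolar groups for 60–70 minutes before ranking them.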